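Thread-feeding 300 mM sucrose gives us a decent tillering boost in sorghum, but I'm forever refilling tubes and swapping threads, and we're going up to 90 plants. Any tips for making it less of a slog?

I'd enclose the threads and switch to larger reservoirs that you swap rather than refill. At 300 mM, thread changes are usually down to sugar crystallizing on the cotton or to microbial growth, and both can be reduced.

1. Sleeve each thread. Keep the run to 2 or 3 cm, cover it with narrow tubing or a trimmed pipette tip, and wrap the entry and exit holes with Parafilm. Keep checking for crusts, because at about 300 mM and above sugar can crystallize even on protected thread. In rose, the fix is to immerse a cut leaf rachis directly in the solution and recut it after a week. Sorghum leaves have no such stalk, but if crusting persists you could try a cut blade, checking uptake and tillering against its own controls before switching.

2. Size reservoirs for three or four days. Measure daily use and allow about 50% extra. Try 5 mL screw cap tubes, with the thread passing through a small hole in the lid and reaching the bottom.

3. Fix the lid to a stake. You can then unscrew the old tube and attach a full one without disturbing the wound. Leave a little slack for growth.

4. Prepare solution in one batch. You need 103 g of sucrose per liter. Filter sterilize it, fill tubes with a repeating dispenser and freeze them. Swap twice weekly, or sooner if they cloud, since they won't stay sterile on the plant.

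5. Make the wicks ahead. Cut unglazed cotton to one length, boil, rinse and autoclave it, then thread plenty of needles before starting. Replace wicks only when they crust or uptake drops, and record it, since rethreading adds wounding.

6. Check by eye. Mark the fill line, look for tubes that haven't dropped, and weigh just a subset against a plantless blank, unless you need individual doses. Three blocks of 30, each containing all treatments and started on successive days, will spread the load.

Try this on six to ten plants for a week first, because less evaporation can change the dose delivered. I'd avoid a shared reservoir, where one leak or contamination affects a whole row. It's also worth including a group fed for half the usual time, as you may get the same boost by feeding only around bud release.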